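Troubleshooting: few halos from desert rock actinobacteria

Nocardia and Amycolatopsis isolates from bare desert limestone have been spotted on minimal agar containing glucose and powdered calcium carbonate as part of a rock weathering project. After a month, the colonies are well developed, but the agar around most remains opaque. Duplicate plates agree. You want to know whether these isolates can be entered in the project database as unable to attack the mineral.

Entering them as unable could mislabel dissolvers whose activity the medium has hidden. In cave Streptomyces, glucose can suppress clearing on minimal agar, despite encouraging it on dilute nutrient agar. Whether your genera respond likewise is uncertain, but their carbon-poor habitat makes it worth checking.

Take the sugar out first. Combine, per litre, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 2 g CaCO₃ and 10 g agar. Pour a companion batch that differs only by 5 g/l glucose. Put all isolates on both, keep uninoculated controls, and read growth and halos separately after four weeks at 28°C.

If more isolates clear only the sugar-free plate than only its companion, glucose is hiding dissolvers on balance. Enter each medium's result and nitrogen source, and treat the share positive on either as a minimum. For the rest, enter "no detectable dissolution" on those two media. Even a strong halo does not show that an isolate weathers rock outdoors.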